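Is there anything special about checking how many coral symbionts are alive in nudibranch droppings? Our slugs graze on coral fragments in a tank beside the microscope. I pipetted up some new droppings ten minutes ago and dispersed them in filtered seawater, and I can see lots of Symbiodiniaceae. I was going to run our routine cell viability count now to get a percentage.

Run your routine viability stain now, while the suspension is fresh. With trypan blue, keep the exposure brief and consistent, then divide unstained symbionts by all symbionts counted. An extra question arises when samples have been in formalin, because you then need fixed healthy and heat-killed controls to confirm that color still reflects which cells were alive beforehand. Yours have only been in seawater, so the dye has its ordinary meaning and your usual controls suffice. The result describes membrane integrity today, although it does not show that the cells can divide.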